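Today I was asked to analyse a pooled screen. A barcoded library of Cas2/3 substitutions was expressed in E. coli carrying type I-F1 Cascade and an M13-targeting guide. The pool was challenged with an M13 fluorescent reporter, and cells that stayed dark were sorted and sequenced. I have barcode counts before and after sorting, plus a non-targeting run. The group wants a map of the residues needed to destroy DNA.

What must a cell do to stay dark? Perhaps it only has to bind the phage DNA, since this Cascade can suppress M13 with no Cas2/3 present. Inactive variants would then be sorted alongside active ones, and my map would label essential residues as tolerant. The non-targeting run cannot separate these possibilities because it removes both binding and cutting.

That behaviour is known from plaques, so I should check it on our sorter. I need the targeting guide alone, with Cas2/3, with Cascade, and with both. If the last two are equally dark, these barcodes say nothing about degradation.

In that case I will retest chosen variants individually by transformation. Each gets a multicopy plasmid bearing the fully matched protospacer and PAM, with a non-target plasmid in parallel. I will plate dilutions with inducer and selection for every plasmid, then divide non-target by target colonies per microgram across at least three independent experiments. Cascade by itself will give partial interference, so that is my baseline. Variants become interpretable only if wild type exceeds it by clearly more than the replicate scatter.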